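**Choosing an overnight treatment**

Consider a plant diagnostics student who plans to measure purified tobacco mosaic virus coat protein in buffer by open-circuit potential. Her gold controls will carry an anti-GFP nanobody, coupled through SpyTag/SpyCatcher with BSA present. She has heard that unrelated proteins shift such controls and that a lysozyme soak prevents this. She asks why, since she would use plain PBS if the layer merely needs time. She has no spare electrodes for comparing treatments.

The behavior is better understood than its cause. Nontarget proteins raise the potential of this surface in spite of BSA, even though rinsing appears to remove them. A night in lysozyme suppresses the rise, and sensing electrodes treated alike continue to respond to their targets. Lysozyme might block fleeting contacts with other proteins. Alternatively, the wait might allow a newly made layer to settle, in which case PBS could be enough. Neither explanation has been demonstrated.

The choice matters because a control rise, once subtracted, looks like the fall that signals binding. A few millivolts is a large error when the true signal may be only about 10 mV, and blanks without protein cannot reveal it.

To justify PBS alone, she would need to compare fresh, PBS-soaked and lysozyme-soaked controls from one batch, reading after repeated blanks and again after protein and a rinse. Lacking electrodes for that, she should choose lysozyme. She should rinse her control and sensing electrodes with coupling buffer and 1× PBS, then keep them overnight at 4 °C in 10 nM lysozyme in 1× PBS.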